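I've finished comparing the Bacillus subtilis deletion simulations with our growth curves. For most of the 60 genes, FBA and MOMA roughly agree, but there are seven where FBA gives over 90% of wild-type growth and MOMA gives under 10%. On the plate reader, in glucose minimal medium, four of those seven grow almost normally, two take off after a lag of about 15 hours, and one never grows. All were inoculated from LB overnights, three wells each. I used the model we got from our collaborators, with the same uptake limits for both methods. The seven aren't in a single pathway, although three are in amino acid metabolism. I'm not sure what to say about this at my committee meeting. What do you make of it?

FBA finds a bypass in all seven, while MOMA penalises the rerouting. I'd tell the committee that FBA better predicts eventual growth here (six of seven), with three outcomes to explain:

1. The four normal growers probably reroute easily, or MOMA's wild-type reference is unrealistic. Rerun with parsimonious FBA and a few alternative references. If the calls persist, check for bypasses written with small coefficients, which inflate their fluxes and MOMA's penalty. Minimising changes in each metabolite's total production instead (MiMBl) removes that scaling effect.
2. The two laggers could reflect adaptation, which fits MOMA early and FBA later, or suppressors. Similar lags across independent colonies favour adaptation. Passage the grown cells through LB and retest, since suppressors should skip the lag.
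3. The nongrower's predicted bypass is probably absent or unexpressed. Inspect that route and try supplementing the missing product.

Before the meeting, prioritise the reference check and a repeat with washed cells, since LB carryover can mask amino acid requirements.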